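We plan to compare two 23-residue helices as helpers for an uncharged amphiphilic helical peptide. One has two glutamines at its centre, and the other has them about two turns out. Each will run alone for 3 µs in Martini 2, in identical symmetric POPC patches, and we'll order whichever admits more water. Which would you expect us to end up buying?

People often worry that box size or lipid composition will skew such comparisons, but your patches are identical. I'd look instead at what a candidate must do to get noticed. If an assay demands more than the function you want, working candidates can fail it. A phage, for instance, can multiply in a bacterium yet make no visible plaque, because that also takes sustained spread through agar.

Water entry is your plaque, since a helix must both disturb the core and hydrate it. You'll probably buy the off-centre design, and may be passing over the better helper.

Polar residues at the midplane can lower the barrier by depleting lipid tails without letting water in, so hydration can reverse the ranking of different depths. Add replicas and a polyleucine reference. Keep the water count, but give priority to the loss of tail beads within 2.0 nm laterally and 0.5 nm of the midplane. Differences may be only a few percent, and the effect hasn't held in every lab, so calculate both crossing barriers before ordering.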